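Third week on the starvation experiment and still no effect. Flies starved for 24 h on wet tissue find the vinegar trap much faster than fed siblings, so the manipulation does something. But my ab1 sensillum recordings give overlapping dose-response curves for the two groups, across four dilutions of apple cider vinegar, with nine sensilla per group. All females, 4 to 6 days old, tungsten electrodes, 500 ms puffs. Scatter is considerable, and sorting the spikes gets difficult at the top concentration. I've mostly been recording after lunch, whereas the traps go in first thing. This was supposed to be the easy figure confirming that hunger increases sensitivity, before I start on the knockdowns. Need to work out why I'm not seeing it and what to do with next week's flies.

My best bet is that I'm recording upstream of the effect. Starvation speeds vinegar finding through facilitation at Or42b axon terminals in DM1, where low insulin signalling raises sNPFR1 expression. That boosts transmission without requiring extra spikes, so overlapping ab1 curves may be the right result.

Starvation may affect firing too, and I could be missing a small change. Nine noisy sensilla per group would only reveal a large shift, and ab1's four neurons make the top dose unreliable. Time of day comes next, since antennal sensitivity is circadian and my afternoon flies may also have starved longer. Before using more flies, I'll recount ab1A blind at the lower doses, subtract the water response, and put a confidence interval on the group difference.

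Next week's flies should go to imaging DM1 terminals with Or42b-GAL4 driving GCaMP. I'll start with about ten females per group, alternating fed and starved at the hour the traps go in, with starvation staggered to stay at 24 h. Each gets water and five vinegar dilutions weighted towards the low end, a minute apart. I'll use sugar-free saline with matched osmolarity for both groups and image promptly, so the bath doesn't blunt the hunger signal. Larger terminal responses with unchanged spiking would make the figure, pointing to facilitation or reduced presynaptic inhibition. Imaging pools dozens of axons, so it might also pick up a firing increase too small for my electrodes. Since calcium alone can't separate these, I'd want a shift in spiking at matched doses before claiming that receptor sensitivity changed.

If the imaging flies aren't ready, I'll set that cross now and do one morning ab1 series, using dilute ethyl acetate to favour ab1A and counting flies as my replicates. A shift there would implicate my timing or stimulus, and another overlap means I stop recording.

If DM1 also shows nothing, I'll image its projection neurons and check with water traps that starved flies aren't simply more active. The sNPFR1 knockdown crosses can start regardless, since the traps already give me a readout.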